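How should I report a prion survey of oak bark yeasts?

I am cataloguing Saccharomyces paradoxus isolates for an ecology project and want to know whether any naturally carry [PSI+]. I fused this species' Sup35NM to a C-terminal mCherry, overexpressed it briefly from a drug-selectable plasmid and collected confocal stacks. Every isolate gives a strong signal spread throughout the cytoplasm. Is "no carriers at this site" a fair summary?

For now, the fair summary is "status undetermined." In S. cerevisiae, Sup35NM-mCherry generally looks diffuse even when [PSI+] is present. Proteolysis probably separates the glowing tag from the part that joins aggregates, so a strong signal does not mean that you have intact reporter. Whether your species does the same is uncertain, and you need a control to find out.

Rebuild the fusion with GFP, or TagRFP-T if you need red. Express it under identical conditions in your isolates and in independently verified [PSI+] and [psi-][pin-] strains, ideally of S. paradoxus. Use the briefest induction that produces obvious dots in the positive, then compare the percentages of dotted cells. List rings and rods apart, since the overexpression itself may have generated them. A diffuse isolate counts as negative only if that very construct reveals aggregates in the known carrier.

If you have no carrier from your species, base the survey on semi-denaturing agarose gels that detect SDS-resistant native Sup35. Those gels are worth running for confirmation even if the imaging works.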